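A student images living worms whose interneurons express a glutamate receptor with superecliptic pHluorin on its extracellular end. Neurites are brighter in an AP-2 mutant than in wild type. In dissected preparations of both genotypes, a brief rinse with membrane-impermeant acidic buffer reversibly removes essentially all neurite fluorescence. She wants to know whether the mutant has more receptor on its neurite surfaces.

1. Is simply comparing brightness appropriate? Yes. Subtract background, average neurite intensity per animal, and compare genotypes imaged with identical settings.

2. When would that mislead, and does it here? It misleads when internalized label supplies much of the light, as continuously secreted nanobodies can, so that blocking uptake dims cells. Here the pHluorin signal vanishes with external acid, which places it on the surface.

3. What should she conclude? A reproducible increase indicates more surface receptor in the mutant, consistent with reduced endocytosis.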